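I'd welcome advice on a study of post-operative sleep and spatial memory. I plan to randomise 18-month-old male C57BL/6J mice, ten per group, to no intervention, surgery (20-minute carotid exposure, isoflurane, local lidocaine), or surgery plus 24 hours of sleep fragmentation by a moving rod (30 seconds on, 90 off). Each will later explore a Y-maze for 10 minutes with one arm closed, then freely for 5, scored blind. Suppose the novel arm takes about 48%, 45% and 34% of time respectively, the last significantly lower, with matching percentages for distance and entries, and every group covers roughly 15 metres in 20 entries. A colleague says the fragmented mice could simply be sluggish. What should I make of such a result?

My first thought is that surgery followed by a day of dodging a rod could well tire an old mouse. To explain this result, though, tiredness would have to stop the animals sampling the arms. They cover the same 15 metres in 20 entries as the others, and the deficit appears in the share of entries and distance as well as time. They are making just as many choices, without favouring the novel arm.

I then wonder what else the treatments do. Isoflurane can cool a mouse and affect cognition, lidocaine can sedate if enough is absorbed, and neck dissection can leave soreness. Both operated groups share these, however, and surgery alone barely shifts preference, so they are unlikely to account for the drop by themselves. Maze cleaner and handling scents are common to all groups. The rod also imposes exercise and stress, which could make mice wary of novelty. Strong avoidance should push preference below chance and would probably reduce exploration, whereas these mice move normally and sit at one third. I can't exclude a contribution from stress, but nothing here suggests fear.

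I would read the result as impaired spatial recognition memory after surgery plus the fragmentation procedure, with performance at chance and little sign of impairment from surgery alone. The matched distance and entries answer your colleague, so I would report them beside the preferences. You would need a fragmentation-only group only if you wanted to claim that surgery makes mice more vulnerable to broken sleep.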